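A hasty reader might conclude that microbes change their preference among oxygen isotopes when their water is more heavily labelled. The fitted preferences can indeed drift, but true ones cannot depend on the label. They probably absorb oxygen swapping between nitrite and water that the model misses.

Likewise, a polymer film on a slippery coating seems unusually fluid if its flattening is analysed as though it gripped the surface. Speed due to sliding is assigned to low viscosity. Both fits look good while one process masquerades as another.

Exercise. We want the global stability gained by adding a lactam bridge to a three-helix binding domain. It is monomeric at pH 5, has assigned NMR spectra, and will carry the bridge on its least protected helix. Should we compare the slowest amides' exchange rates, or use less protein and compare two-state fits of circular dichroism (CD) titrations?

Solution. A two-state fit leaves no room for one helix unfolding alone. That local event, like the swapping or sliding, could be absorbed elsewhere, here inflating the global gain. This probably explains why anchoring a labile insulin helix can suggest fivefold core slowing yet deliver very little.

For this domain, overstatement by CD is only a suspicion, and exchange is the way to settle it. Sample both proteins on one schedule, allowing for nearly equal core rates. With refolding faster than chemical exchange, calculate ΔΔG as RT times the logarithm of the variant-to-parent protection ratio. Use only the most protected amides, and report separately any larger effects near the lactam.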